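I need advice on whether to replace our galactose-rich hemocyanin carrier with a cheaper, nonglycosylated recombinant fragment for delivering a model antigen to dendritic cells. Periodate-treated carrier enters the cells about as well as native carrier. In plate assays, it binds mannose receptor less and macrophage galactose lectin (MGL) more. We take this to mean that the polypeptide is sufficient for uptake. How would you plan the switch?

Oxidized hemocyanin still carries sugars, because residues without vicinal diols, including 3-substituted galactose and GalNAc, escape periodate. Your uptake result therefore does not show that the polypeptide is sufficient. Increased entry through MGL could be offsetting reduced entry through mannose receptor, and a nonglycosylated fragment could lose both routes. Postpone the switch until you have done the following.

1. Establish whether the added MGL binding involves sugar. Reduce residual aldehydes, then test the oxidized carrier with EDTA and competing GalNAc. Exposure of inner residues is a reasonable but unconfirmed explanation.

2. Compare native and mock-treated carrier with a periodate dose series, following each receptor separately and checking surviving glycans with labeled lectins.

3. Repeat uptake while blocking MGL, mannose receptor, and both. Greater MGL dependence after oxidation would indicate a change of route.

4. Do not let PNGase F settle the question. It leaves O-glycans and core α1-3-fucosylated N-glycans, and MGL binding will probably stay unchanged.

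5. Test a small batch of the fragment directly, and switch only if it delivers antigen adequately.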